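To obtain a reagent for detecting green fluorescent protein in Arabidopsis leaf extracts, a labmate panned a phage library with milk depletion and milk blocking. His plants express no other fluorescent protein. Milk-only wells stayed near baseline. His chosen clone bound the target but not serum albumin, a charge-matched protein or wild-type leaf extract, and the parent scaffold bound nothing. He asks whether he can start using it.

Results like these arise when selection enriches a clone that recognises its target without being generally sticky. They can overstate selectivity when the blocker contains a relative of the target, because binders to that relative may survive depletion and pass unrelated controls. His target, however, is green fluorescent protein, which has no homologue among the milk proteins. No extra milk protein needs titrating. The relevant concern is his intended samples, which the wild-type extract already covers. His controls are appropriate, and he can go ahead.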